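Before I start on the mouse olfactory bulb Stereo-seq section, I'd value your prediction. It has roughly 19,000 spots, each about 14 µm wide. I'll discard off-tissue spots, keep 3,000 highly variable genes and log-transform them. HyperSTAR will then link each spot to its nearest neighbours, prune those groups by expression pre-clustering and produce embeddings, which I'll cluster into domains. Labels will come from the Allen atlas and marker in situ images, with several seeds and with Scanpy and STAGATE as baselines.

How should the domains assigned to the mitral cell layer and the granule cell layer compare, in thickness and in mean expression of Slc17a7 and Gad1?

I'd expect the mitral domain to be a thin ring with higher mean Slc17a7, surrounding a much thicker granule domain with higher mean Gad1. As rough estimates, the ring should be two to five spots across, and the granule layer a few hundred micrometres, or tens of spots.

That follows from the anatomy. Mitral cells are large glutamatergic neurons arranged almost in a single sheet, while GABAergic granule cells form a deep, densely packed mass. Some granule cells sit among the mitral cells, so the ring will still contain Gad1.

Could the spot size distort this? At 14 µm, individual spots will have sparse counts, but sharing information between neighbours should limit fragmentation, and you're averaging each marker over hundreds of spots or more. Blurring would matter if the bins were much wider than the mitral layer, but yours are smaller than a typical mitral cell body, and pruning by expression should help preserve the boundary. The edges may move by a spot or two between seeds, which won't reverse either the thickness or the marker contrast.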